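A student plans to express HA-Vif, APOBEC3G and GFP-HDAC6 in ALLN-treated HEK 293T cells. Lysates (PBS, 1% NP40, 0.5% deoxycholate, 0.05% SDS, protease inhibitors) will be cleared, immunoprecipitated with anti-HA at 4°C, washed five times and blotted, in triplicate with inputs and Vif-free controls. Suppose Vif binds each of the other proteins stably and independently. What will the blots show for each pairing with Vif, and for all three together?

The Vif-free control differs from the sample in more than bait, because Vif promotes proteasomal degradation of APOBEC3G. The control could therefore contain more APOBEC3G and give more background binding. ALLN should limit that difference, and the inputs will reveal what remains. Any imbalance would tend to understate specific recovery, and it would take severe depletion to erase the band from a stable complex.

The detergents could strip weak partners, but this relatively mild buffer at 4°C should preserve stable binding. Antibody chains near 25 and 50 kDa may crowd the Vif and APOBEC3G bands, although the controls show that background and detection antibodies from another species largely avoid it.

Anti-HA precipitates should therefore contain HA-Vif plus APOBEC3G in the first pairing, and HA-Vif plus GFP-HDAC6 in the second. With all three expressed, both partners should appear, each at roughly its pairwise level relative to input and recovered Vif. Vif-free precipitates should show little or none of either, despite positive inputs. The triple result would not itself prove a three-protein complex, since separate Vif molecules carrying each partner give the same bands. That question would require sequential immunoprecipitation.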